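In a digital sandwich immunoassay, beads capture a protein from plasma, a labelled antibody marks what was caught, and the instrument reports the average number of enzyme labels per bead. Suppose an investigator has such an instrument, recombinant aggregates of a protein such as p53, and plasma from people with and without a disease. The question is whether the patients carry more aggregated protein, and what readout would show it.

At low occupancy, the signal is approximately S = B + aN + bU + cA. Here B is the blank, N represents native oligomers, U unfolded monomers and A aggregates. The coefficients describe how efficiently each is captured and labelled.

Using one antibody twice makes b nearly zero, since capture occupies a monomer's only site. Dimers and tetramers have spare sites, so a stays positive. If aN dominates, as it probably does for plasma p53, both groups read high and their ratio approaches one.

Reducing a requires a detector whose epitope is buried in folded protein. For p53, this means PAb240 after conformation-independent capture by DO-1. Controls then fall towards B, and separation improves even if c shrinks.

Recombinant aggregates essentially measure c alone, and therefore favour DO-1 detection. It follows that you must try both pairs on at least ten cases and ten identically collected controls, choosing for separation and near-blank controls.

The cost is that b becomes positive, so verify aggregates by super-resolution imaging against denatured monomer. Beyond p53, the argument is only a prediction until tested in plasma.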